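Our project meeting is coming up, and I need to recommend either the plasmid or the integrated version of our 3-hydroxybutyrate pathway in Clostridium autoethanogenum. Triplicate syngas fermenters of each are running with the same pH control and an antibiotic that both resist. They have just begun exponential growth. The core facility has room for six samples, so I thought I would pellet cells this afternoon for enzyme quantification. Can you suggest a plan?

Pellets taken today could make the plasmid strain look as good as the integrant even if it ends up with only half as much enzyme. Plasmid expression can slip under continued selection while chromosomal expression holds or rises.

Save your six slots for early stationary phase. Keep the gas flowing, follow optical density, and harvest each vessel as it levels off, before any decline. Compare operon and pathway totals per microgram of soluble protein. Evidence that this predicts production is sparse, so finish the runs and go with final titers if the rankings disagree.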